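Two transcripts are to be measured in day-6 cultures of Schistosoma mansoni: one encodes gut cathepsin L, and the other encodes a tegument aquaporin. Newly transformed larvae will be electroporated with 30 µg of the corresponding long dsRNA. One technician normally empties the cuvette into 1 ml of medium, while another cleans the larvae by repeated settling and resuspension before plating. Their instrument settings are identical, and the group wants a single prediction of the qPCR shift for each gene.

Begin with what the larvae encounter. Both technicians supply a pulse, but the first also supplies about 30 µg/ml dsRNA for six days. That lingering dose drives most silencing, presumably through a gut that ingests almost from transformation.

Because PCR doubles its product each cycle, a remaining transcript fraction of 1 − k delays detection by d = −log2(1 − k) cycles. For washed larvae, k should be around 0–0.15 in the gut and 0.5 in the tegument, giving at most 0.23 cycles and about one cycle. For soaked larvae, pulsed or not, k generally exceeds 0.75 in both tissues, giving at least two cycles. No single prediction covers both routines.

It follows that the group should retain the dsRNA and can drop the pulse. They should maintain some 400 larvae with 30 µg in 1 ml of Basch Medium 169 and 5% serum until harvest.

These inputs are approximate and are not reproduced in every laboratory. Check them by running both routines alongside an unpulsed soak, each normalised to its own irrelevant-dsRNA control.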